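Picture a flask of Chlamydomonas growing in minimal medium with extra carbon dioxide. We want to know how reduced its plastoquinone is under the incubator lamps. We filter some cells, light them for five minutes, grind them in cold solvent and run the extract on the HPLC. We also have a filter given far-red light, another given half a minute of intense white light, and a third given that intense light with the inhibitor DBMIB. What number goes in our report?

The first number is F, the reduced fraction of all the plastoquinone. Split the extract, reduce one portion with 5 mM sodium borohydride, and divide the untreated plastoquinol signal by the treated signal. State F for the sample and both references, with each light's spectrum, intensity and duration.

You will be tempted to call the intense-light filter fully reduced, especially if DBMIB adds nothing. But that agreement shows only that you saturated the molecules reachable in half a minute, perhaps half the total. Five minutes of ordinary growth light can reduce roughly two-thirds. The weaker lamp wins, probably because plastoquinol has time to exchange with stored plastoquinone.

Now calculate 100 × (F − F_ox)/(F_red − F_ox), taking F_ox from far-red light and F_red from intense light. If it comes out well above 100%, keep it. This index is not a literal percentage of the thylakoid pool, and exchange could affect lower values too. That exchange is an inference, so when you see overshoot, sample over time and track total plastoquinone per cell to check for new synthesis.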